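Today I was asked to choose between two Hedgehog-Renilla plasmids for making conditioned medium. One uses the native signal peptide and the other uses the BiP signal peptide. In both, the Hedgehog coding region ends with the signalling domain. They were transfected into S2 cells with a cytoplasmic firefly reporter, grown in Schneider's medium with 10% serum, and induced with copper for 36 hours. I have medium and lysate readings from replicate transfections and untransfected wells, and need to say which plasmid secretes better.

Both coding regions stop at the end of the signalling domain, so these are two versions of HhN. That decides whether I can use the readings as they stand.

With overexpressed full-length Hh, I would worry about cholesterol supply. S2 cells make no sterols, serum may not provide enough for self-cleavage, and precursor held in the endoplasmic reticulum makes secretion look poor. That situation calls for added cholesterol before and during expression. My proteins have no autoprocessing domain and never undergo that reaction. The existing medium is suitable, and there is no processed fraction to correct for.

I will do the ordinary analysis.

1. I will subtract the untransfected background, using medium blanks for medium and lysate blanks for lysates, and confirm that the readings are within the instrument's linear range.

2. I will scale each reading by the total sample volume divided by the volume assayed, so that it represents the whole well.

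3. I will check the firefly values. Low lysate activity could indicate poor transfection or unhealthy cells, while substantial activity in the medium would suggest leakage.

4. For each well, I will calculate R = medium Renilla activity/lysate Renilla activity. I will compare the plasmids across independent transfections and show the spread.

5. Since we want conditioned medium, I will also compare total Renilla activity in the medium, both directly and relative to lysate firefly. A high R is of little use if hardly any protein is made.

I will recommend the plasmid that consistently delivers more protein to the medium from healthy cells, and give R as its measure of secretion. If the difference is within the replicate scatter, either will do. Some signal remaining in the lysates will not surprise me, because HhN normally accumulates in the endoplasmic reticulum and Golgi.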